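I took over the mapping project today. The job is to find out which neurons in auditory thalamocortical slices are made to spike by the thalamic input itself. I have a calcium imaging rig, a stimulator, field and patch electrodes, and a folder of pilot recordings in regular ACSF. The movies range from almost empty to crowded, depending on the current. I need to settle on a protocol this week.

The crowded movies probably show UP states, and imaging won't tell me which spikes came from that recurrent activity. My instinct is to turn the stimulator down. But the network often ignites before most direct targets fire, perhaps through a few excitable deep cells, so I would be throwing away what I came to find. That ordering isn't firmly established, and I'll test it across currents.

What I need is one current that passes two tests. With four pulses at 40 Hz, it must give sustained layer 5 firing trial after trial in regular ACSF, and none in high divalents (4 mM CaCl₂, 4.2 mM MgCl₂, phosphate and sulfate left out). I also need an unchanged early field potential, or I may have weakened the input itself.

Then I'll map in high divalents, averaging nine or more quiet trials and accepting ΔF/F above three baseline standard deviations over about 130 ms. Washout should restore the bursts. I'll patch some cells to check timing, finish with CNQX plus APV to catch antidromic responses, and note that raised spike thresholds may cost me some targets.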